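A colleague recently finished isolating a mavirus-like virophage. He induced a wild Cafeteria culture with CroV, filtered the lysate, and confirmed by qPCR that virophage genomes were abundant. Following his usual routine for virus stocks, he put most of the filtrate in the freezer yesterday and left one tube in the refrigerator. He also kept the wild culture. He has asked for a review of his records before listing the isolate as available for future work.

Most people would freeze the filtrate too, and count on the wild culture as a backup. Neither is dependable. Free particles reportedly lose all infectivity on freezing, and the wild host can release a different mixture at each induction. The freezing claim lacks supporting measurements, but he can check whether a thawed sample still multiplies with CroV.

The refrigerated tube is what matters now. Within two weeks, he should filter it twice at 0.22 µm and add it, without CroV, to a host lacking inducible virophages. After a week of passaging, he should select a culture whose washed cells contain 0.1–0.3 polymerase B copies per genome. He should then plate 0.3 cells per well across several plates and cryopreserve the qPCR-positive clones, along with unmodified host.

The listing should wait until a thawed clone yields virophage upon CroV infection. That harvest will usually need one amplification in unmodified host, with multiplicities of 0.01 or less for virophage and 0.1 for CroV. Sequencing will then show which variant he has preserved.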